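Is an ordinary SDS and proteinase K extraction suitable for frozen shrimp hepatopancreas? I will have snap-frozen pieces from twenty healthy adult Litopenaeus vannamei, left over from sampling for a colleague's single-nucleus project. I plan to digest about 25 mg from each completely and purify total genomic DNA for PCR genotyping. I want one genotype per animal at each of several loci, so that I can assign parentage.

Bulk genotypes come from DNA released from a great many cells and pooled in one tube. Nothing in the measurement depends on which nucleus a molecule came from, so your usual extraction is appropriate.

Detergent becomes a worry with this tissue when someone needs whole nuclei, as your colleague does. Bench experience is that Tween-20 preparations from frozen hepatopancreas are too degraded for single-nucleus sequencing, although the cause is unsettled, and the default for that purpose is brief, cold mincing without detergent. You are digesting the tissue completely. The nuclei are meant to break, and leaving out SDS would work against you.

1. Prepare lysis buffer with 100 mM NaCl, 10 mM Tris-HCl at pH 8, 25 mM EDTA and 0.5% SDS. Add proteinase K to 0.1 mg/mL just before use.
2. Keep each piece frozen until you can homogenise it in about 500 µL of buffer. Use a clean pestle for every animal, and carry a tube without tissue through as a blank.
3. Incubate at 50–55°C until the tissue has dissolved, overnight if necessary.
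4. Spin down any residue and move the liquid to a fresh tube. Treat with RNase A if you want RNA removed.
5. In a fume hood, extract with an equal volume of phenol, chloroform and isoamyl alcohol buffered for DNA. Centrifuge and collect the aqueous layer.
6. Add a tenth of a volume of 3 M sodium acetate and two volumes of ethanol. Pellet the DNA, wash it with 70% ethanol, air-dry briefly, and dissolve it in TE.
7. Measure the concentration, look at an aliquot on a gel, and confirm that one locus amplifies while the blank stays negative.

You have no need for strainers or a microscope check of nuclear shape. Keep the SDS in the buffer and go ahead with all twenty animals.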